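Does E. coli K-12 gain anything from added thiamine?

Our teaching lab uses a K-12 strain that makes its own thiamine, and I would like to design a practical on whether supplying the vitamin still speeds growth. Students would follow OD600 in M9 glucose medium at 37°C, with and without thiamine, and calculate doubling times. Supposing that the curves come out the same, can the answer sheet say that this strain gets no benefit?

It could say only that no benefit was detected at 37°C. Testing at the optimum can hide a vitamin's effect. This is known for biotin in Staphylococcus aureus JE2, growing in biotin-depleted Tris minimal succinate medium, where 4 nM shortens doubling time by about a third at 30°C but does nothing detectable to it at 37°C. Even for that case, labs' findings are mixed, and whether it extends to thiamine in E. coli is unproven.

A temperature below the optimum is still the first thing to try, so pilot it before the class. Prepare M9 glucose without thiamine or any supplement that might contain it. Wash one overnight culture, dilute it well, and divide it between plain medium and medium with your usual thiamine dose. Grow three cultures of each at 30°C and three of each at 37°C. Follow them through exponential growth and compare doubling times within each temperature.

If a benefit appears, teach the practical at the temperature where it is clearest. Otherwise, write that none was detected at either temperature.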